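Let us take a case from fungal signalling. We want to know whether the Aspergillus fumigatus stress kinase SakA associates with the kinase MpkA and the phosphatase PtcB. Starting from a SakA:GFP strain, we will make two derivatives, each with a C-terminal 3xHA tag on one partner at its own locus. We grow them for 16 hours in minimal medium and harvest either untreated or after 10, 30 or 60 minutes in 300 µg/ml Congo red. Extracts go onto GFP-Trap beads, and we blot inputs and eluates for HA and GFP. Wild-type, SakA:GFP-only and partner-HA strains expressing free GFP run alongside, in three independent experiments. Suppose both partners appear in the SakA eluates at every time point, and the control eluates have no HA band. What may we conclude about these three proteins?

An HA band in the eluate could reflect sticking to the beads or to GFP, but your partner-HA strains expressing free GFP test exactly that. With HA present in their inputs and absent from their eluates, this explanation fails. Congo red can bind proteins and might encourage nonspecific aggregation, but it cannot account for an association already present in untreated cultures.

The 3xHA tags might also impair MpkA or PtcB, leaving you with abnormal strains. To overturn the result, though, the tags would have to create two associations that otherwise do not occur. A small tag on a protein expressed from its own locus is much more likely to be harmless or to weaken binding. Serious loss of MpkA function would also be conspicuous as poor growth and Congo red sensitivity. This would weigh more heavily on a negative result than on your positive one.

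The remaining risk is reading two pairwise results as one complex. Each partner is detected in a different strain, and separate pools of SakA bound to MpkA and to PtcB would give the same blots as a three-protein assembly. Both arrangements are plausible, as is bridging by another protein. That limits the detail of the model without weakening the answer to the question you set.

You may conclude that SakA specifically associates with both MpkA and PtcB, as measured by co-immunoprecipitation, in untreated mycelium and after 10, 30 and 60 minutes of Congo red. Neither association requires the treatment, and neither is abolished by it at those times. The result does not establish direct contact, a single complex containing all three, or dephosphorylation of either kinase by PtcB. Whether stress changes the amount associated is a separate matter, which you can examine by quantifying eluted HA against recovered SakA:GFP and the corresponding inputs.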